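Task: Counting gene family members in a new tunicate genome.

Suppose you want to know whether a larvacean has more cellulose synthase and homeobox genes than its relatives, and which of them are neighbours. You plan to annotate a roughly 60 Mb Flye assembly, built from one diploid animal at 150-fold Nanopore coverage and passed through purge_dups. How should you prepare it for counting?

Diploid reads come from two haplotypes, which can assemble separately. Allelic contigs surviving one purge then masquerade as extra genes. If many remain, remove reads mapping uniquely to flagged contigs and reassemble, repeating until none are flagged. Unlike purging, this rebuilds contigs, typically lengthening them in early rounds, though whether it outperforms re-purging plus joining is unknown. Select the round best balancing contiguity and low BUSCO duplication without losing completeness, even an intermediate one. Map the unfiltered reads, restore removed reads wherever newly doubled depth suggests collapsed copies, and then count.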